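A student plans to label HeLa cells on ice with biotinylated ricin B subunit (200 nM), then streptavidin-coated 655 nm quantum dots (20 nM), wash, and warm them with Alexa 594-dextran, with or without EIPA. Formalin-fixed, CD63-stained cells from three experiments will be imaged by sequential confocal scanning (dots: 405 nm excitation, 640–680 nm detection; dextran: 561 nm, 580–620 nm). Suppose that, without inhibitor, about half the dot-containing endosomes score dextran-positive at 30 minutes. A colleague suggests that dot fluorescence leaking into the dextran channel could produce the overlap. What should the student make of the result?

I first ask what the 561 nm laser does to the dots. It excites them, so sequential scanning alone doesn't exclude leakage. Their emission is narrow, however, roughly 30 nm wide around 655 nm, leaving around a percent or less below 620 nm. They would have to vastly outshine the dextran, or shift tens of nanometres bluewards. Brief endosomal acidity and formalin are more likely to dim these coated dots than shift them that far.

Could the labels associate directly? Ricin B binds galactose, whereas dextran is a glucose polymer, and streptavidin has no particular affinity for it. Ice and washing simply synchronize uptake, and EIPA is absent from this sample.

Fixation and permeabilization for CD63 can wash out dextran, particularly if it isn't a fixable form, but that would lower the overlap.

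I'd take the result as real: about half the dot-containing endosomes also hold fluid-phase marker at 30 minutes. Leakage is unlikely to explain it, and a dots-only slide at identical settings should satisfy the colleague. Because uptake routes merge in endosomes, the overlap alone doesn't establish macropinocytosis; the EIPA comparison addresses that.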